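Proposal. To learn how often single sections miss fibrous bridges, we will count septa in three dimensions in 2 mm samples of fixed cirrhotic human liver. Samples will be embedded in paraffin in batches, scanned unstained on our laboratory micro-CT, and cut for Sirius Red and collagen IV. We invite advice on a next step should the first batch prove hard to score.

Review. The count relies on seeing thin structures against a background of much the same density. With limited signal, the finest of these tend to vanish first. Wax probably masks delicate septa in this way, so you could undercount bridges and judge single sections more reliable than they are.

Experience with paraffin varies between groups, and liver can be awkward. Make the first batch a pilot, using narrow cores, long acquisitions, drift correction and phase retrieval, and verify it against the matching slides.

Should septa remain indistinct, freeze-dry fixed, unstained samples and scan them dry. On limited evidence, this reveals septa, and both your stains still work after rehydration and embedding. Architecture is mostly kept, but lengths can drop by a third. Record dimensions before and after drying, and inspect for cracks before scoring any bridge as broken.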